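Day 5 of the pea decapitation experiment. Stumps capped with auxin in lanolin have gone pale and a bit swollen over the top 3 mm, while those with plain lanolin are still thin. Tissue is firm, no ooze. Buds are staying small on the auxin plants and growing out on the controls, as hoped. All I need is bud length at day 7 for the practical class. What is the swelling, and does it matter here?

The swelling is a normal response to auxin, and it won't matter for your day 7 measurements. The tissue just under the paste receives a high dose, which makes its cells expand sideways and often divide, producing a pale, slightly callus-like collar. Plain lanolin gives no such stimulus, so those stumps stay thin. Rot would be soft, water-soaked or brown, whereas yours are firm and free of ooze. Together with the small buds, the swelling is good evidence that the auxin is getting in.

Carry on as planned, and leave the swollen tips in place. They may thicken further or show small root bumps, which is also harmless. Check that the caps still cover the cut surfaces, since swelling can lift the paste and let the buds begin to escape. If one has slipped, or you are due to renew them, add a dab of the same paste, using separate applicators for the two treatments and keeping it off the buds.

On day 7, have everyone measure the bud at the same node, from its base in the axil to its tip. Peas can carry more than one bud at a node, so agree beforehand to take the longest. A ruler will do for the controls, but calipers or a hand lens and millimeter paper help with the inhibited buds. It is worth showing the students the stumps too, as they can see one hormone promoting growth where it is applied while suppressing it in the buds below.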